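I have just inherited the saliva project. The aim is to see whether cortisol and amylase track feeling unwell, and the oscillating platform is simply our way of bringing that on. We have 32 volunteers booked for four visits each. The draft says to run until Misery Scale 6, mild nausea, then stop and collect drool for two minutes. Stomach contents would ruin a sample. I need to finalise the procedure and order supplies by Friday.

I should move the stop to the first rating of 5 or more, or even 4 if clean samples matter more than strong symptoms. The draft assumes that someone at 6 will stay there while I fetch a tube. In fact, they could be retching half a minute later, in the middle of collection.

What if the team insists on actual nausea? Then I budget for 32 × 1/4, or about eight people retching or vomiting at some visit. For any one visit I allow 6–25%, and I use the high figure for consent and cleanup supplies.

I will be tempted to keep someone going when their scores sit still, but a flat stretch can end suddenly. I will grant no extensions, and I will ask to hear about every change straight away.

I cannot promise that stopping sooner works, and those rates are shaky outside young, susceptible, mostly male groups. I need a pilot with symptoms logged through collection and recovery, tallied by volunteer and by visit. Cases would push my cutoff down, while none in twelve people would still permit about 3/12 risk.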